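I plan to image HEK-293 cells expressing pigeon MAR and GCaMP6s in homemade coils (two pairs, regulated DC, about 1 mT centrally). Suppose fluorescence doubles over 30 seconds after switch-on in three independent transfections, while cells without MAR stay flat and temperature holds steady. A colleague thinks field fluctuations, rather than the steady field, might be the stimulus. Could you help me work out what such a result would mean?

Let's trace the signal from the power supply to the camera. Current makes the field, and any change in that field induces an electric field in the medium. If we switch on 1 mT in roughly 10 milliseconds, then 5 mm from the axis we get about 0.25 millivolts per metre, or about 5 nanovolts across a cell. Ripple of 0.1% at 100 Hz gives less still. Channel gating generally needs millivolts, so we are short by around five orders of magnitude. MAR could conceivably sense the ripple magnetically, but it would have to respond to about a microtesla while ignoring a steady field a thousand times larger. With regulated DC, that is an unlikely explanation.

The current also becomes heat and a little mechanical force. Temperature holds steady, and a focus shift or electrical pickup in the camera should affect the cells without MAR too. Vibration would have to stimulate only MAR cells, and steady current offers little sustained shaking.

Next we go from calcium to photons. GCaMP6s responds within about a second, so a 30-second rise points to calcium building up in the cells, although it cannot tell us whether that calcium came from outside or from stores. MAR cells might instead be unusually prone to drift under illumination, but drift would have to double the signal and begin at switch-on in all three transfections. Varying the switch-on time would expose that easily.

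We would read this result as a MAR-dependent calcium rise on applying the field, with the steady field a much likelier stimulus than its fluctuations. A slow ramp and a probe measurement of ripple would answer your colleague directly. It would not show that MAR itself is the sensor or explain how so weak a field acts, and that surprising claim would merit a sham with the same current and cancelling windings.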